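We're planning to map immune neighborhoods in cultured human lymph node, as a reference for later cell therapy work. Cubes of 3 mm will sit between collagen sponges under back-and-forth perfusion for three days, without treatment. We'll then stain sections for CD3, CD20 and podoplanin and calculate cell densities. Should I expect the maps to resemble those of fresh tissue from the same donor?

Your map includes both a fixed framework and cells that wander through it, and both will be exposed to a current. Prolonged washing tends to remove the less firmly attached parts of a mixture, making the rest look enriched.

Here the stroma is the framework and the T and B cells are the wanderers. With sponges, tonsil lymphocytes escape into the medium, probably owing to their weak anchorage, and viability falls; lymph node is likely to behave similarly. Expect fewer healthy lymphocytes than in fresh tissue, and possibly a larger stromal share. You might read that as remodeling, and build a mounting artifact into your reference.

I would drop the sponges and embed in 0.5% agarose, which retains more cells and keeps lymph node viability near fresh values at day three. Use 300 µL at 40 °C for four cubes, let it set, and place it between the adaptors with 10 mL of medium. Infuse and withdraw 3 mL at 1 mL/min, with five-second pauses. Before trusting the maps, divide the cells in tissue by those in tissue plus medium to check retention.

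Use that mount for the therapy work too. Surprisingly for so fine a mesh, CAR T cells added to the medium arrive in small numbers and deplete B cells within 48 hours, so the cubes can stay embedded throughout.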